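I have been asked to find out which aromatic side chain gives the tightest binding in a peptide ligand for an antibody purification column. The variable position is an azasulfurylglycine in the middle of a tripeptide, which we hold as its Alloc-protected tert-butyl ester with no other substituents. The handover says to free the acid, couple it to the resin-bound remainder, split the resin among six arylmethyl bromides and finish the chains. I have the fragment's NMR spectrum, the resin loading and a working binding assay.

My ranking will mean nothing unless the variable residue reaches the resin. Activating this acid with hydrogen on the sulfonyl-bound hydrazide nitrogen can deliver mostly the N-terminal residue alone. All six portions could then contain chiefly the same shortened ligand, despite a negative Kaiser test.

So I will first mask that nitrogen on the ester, using Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane, for 1 hour at 0 °C and 18 hours at room temperature. After chromatography and ester cleavage with 1:1 TFA/dichloromethane, I will couple with acid, DIC and HOBt (1.25 equivalents each) in DMF for 18 hours. I must cap before removing Fmoc with piperidine. Alloc keeps the N-terminus blocked while I alkylate each portion with its bromide and tetraethylammonium hydroxide (3 equivalents each).

The evidence comes from one peptide family, so I will check cleaved samples by LC-MS after coupling and alkylation. The shortened chain falls below the unsubstituted target by 94 Da plus the fragment's C-terminal residue mass. Only purified, full-length, singly alkylated ligands will enter the assay.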